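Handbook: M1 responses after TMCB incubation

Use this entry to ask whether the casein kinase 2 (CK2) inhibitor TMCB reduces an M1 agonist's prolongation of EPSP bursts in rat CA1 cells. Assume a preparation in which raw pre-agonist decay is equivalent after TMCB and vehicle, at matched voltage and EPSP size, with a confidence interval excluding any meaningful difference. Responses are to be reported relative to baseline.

Relative values mislead when an inhibitor has already slowed decay, because they hide the altered starting point. TBB and TMCB have that effect, although experience varies by lab, which is why each preparation needs a raw comparison with vehicle. Here that comparison excludes a meaningful shift, so follow the standard procedure.

1. Incubate slices for at least one hour in 10 μM TMCB or matched vehicle. Interleave the groups so that slice age affects both equally.
2. Record a stable baseline under the conditions of the comparison, since its assurance applies to those conditions.
3. Apply the agonist while keeping voltage and EPSP size similar, because either can change decay.
4. Divide decay in agonist by the same cell's baseline decay. With equivalent starting points, these ratios are comparable.
5. Report the group difference with its confidence interval, so that readers can judge how much of the response remains.
6. If the response is blocked, repeat with a chemically unrelated CK2 inhibitor, because one compound may have other targets. Keep normalized decay as the readout.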